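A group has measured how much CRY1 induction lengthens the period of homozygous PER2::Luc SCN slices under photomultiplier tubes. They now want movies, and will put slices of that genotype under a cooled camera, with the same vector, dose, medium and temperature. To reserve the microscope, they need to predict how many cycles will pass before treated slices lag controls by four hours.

Peak k appears at t(k) = t(0) + kT + d, where T is the tissue's period and d is a fixed reporting delay. Subtracting successive peaks removes d, so only something that alters the oscillator changes the measured period. Swapping mouse lines can do so: added CRY1 lengthens T less with the PER2 fusion than in pCry1-Luc tissue with native PER2. Here both cohorts carry the fusion and only the detector differs. The measured lengthening ΔT, in hours, therefore carries over. The lag grows as kΔT, giving k = 4/ΔT cycles.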